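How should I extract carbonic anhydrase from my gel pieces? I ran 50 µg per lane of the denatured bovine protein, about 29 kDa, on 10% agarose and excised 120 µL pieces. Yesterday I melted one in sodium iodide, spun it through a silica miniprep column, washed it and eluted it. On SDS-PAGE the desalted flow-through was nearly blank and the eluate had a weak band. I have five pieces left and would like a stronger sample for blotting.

A nearly blank flow-through with a weak eluate typically arises when the silica captures protein and then fails to let it go. Oxidation in the hot solution may be joining the molecules into aggregates, although that mechanism has not been demonstrated. An aqueous wash can also remove protein, so keep that fraction next time.

It is tempting to improve binding or load the eluent with DTT. However, your binding already looks adequate, and even 2% DTT is insufficient at that late stage. The thiol has to be there when you melt the gel. For your next piece, do the following.

1. Pipette on 1.2 mL of 7.5 M NaI and 480 µL of 3.75 M NaCl. In the 1.8 mL total, these become 5 M and 1 M.
2. Confirm the agarose level. Yours is 10% divided by 15, or 0.67%, safely under the 0.8% where yields start dropping.
3. Mix in 18 µL of fresh β-mercaptoethanol before the tube goes near the heat block. This 1% addition is the change that counts most.
4. Set the pH just below 5. Expect little effect for your protein, as this mainly assists those under about 25 kDa.
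5. Take the tube off the heat as soon as the piece is gone, and apply the solution in column-sized loads.
6. Wash using absolute ethanol only.
7. Recover the protein with 0.1% SDS in 20 mM Tris, pH 8. Neither water nor detergent-free Tris works after the ethanol.

Support for the size of the thiol effect is thin, so verify it on a known quantity, with and without the addition. Load the same proportion of input, desalted flow-through, wash and eluate, alongside a dilution series of input for quantification. If protein escapes in the flow-through, raise the salt or lower the pH. If it is unaccounted for, check that your thiol is fresh and your eluent contains SDS. Column brands vary too, so try another if you have one.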